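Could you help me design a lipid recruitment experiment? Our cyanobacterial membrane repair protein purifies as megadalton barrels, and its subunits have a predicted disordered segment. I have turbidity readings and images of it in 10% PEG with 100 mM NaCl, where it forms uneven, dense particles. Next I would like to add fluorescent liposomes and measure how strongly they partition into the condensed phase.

Dissociate the barrels before adding PEG and salt. Your particles are probably clumped barrels, so liposome enrichment could merely reflect sticking. Use light scattering and circular dichroism to find the least urea that frees subunits while preserving their cores. Premix the protein with urea, retain that level during crowding, and look for spherical droplets.

Then check that an assembly-defective mutant condenses without urea, which argues against denaturation as the cause. Measure liposome partitioning with that mutant, because urea weakens condensation and could also alter membrane binding.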